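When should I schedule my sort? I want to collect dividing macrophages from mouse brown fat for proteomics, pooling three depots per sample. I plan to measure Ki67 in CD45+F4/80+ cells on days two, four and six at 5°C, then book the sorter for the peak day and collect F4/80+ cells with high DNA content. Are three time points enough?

Best answer: Before adding days, ask whose peak you would be finding. One marker defines your cells while the tissue's composition is shifting, so any newcomer carrying it will shape the curve. Arctic plankton surveys have this problem when supposedly genus-specific primers amplify another diatom that thrives in cold water, creating a false environmental trend.

Your curve could similarly follow another lineage, and selecting for DNA content would concentrate those cells in your "macrophage" proteome.

Around day four of cold, brown fat contains an expanded population of F4/80+ monocyte-derived dendritic cells. Going by transcripts, dendritic cells probably account for most of the cycling, and other days need checking. Run your three time points with eosinophils and monocytes excluded, and plot CD64+MerTK+ macrophages separately from the remaining CD11c+MHCII+ dendritic cells. Confirm with a two-hour EdU pulse around days three to four. Book the sorter only if the macrophage curve yields enough cycling cells, and sort with that same gate.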